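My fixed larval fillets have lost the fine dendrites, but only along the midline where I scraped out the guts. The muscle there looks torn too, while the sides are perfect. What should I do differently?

The scraping is almost certainly tearing the body wall and the dendrites with it. The perfect sides show that your fixation and staining are fine.

Lift the gut and fat body away with fine forceps, snipping the tracheal attachments rather than pulling, and keep the tips off the muscle. Flush loose bits away with saline. Dissecting in cold, calcium-free saline limits contractions, and pinning just flat avoids further tearing. Stubborn scraps can stay until after fixation, when the tissue is tougher.

Open the larva on the side opposite the neurons you want, so cut ventrally for dorsal neurons. If damage persists, fix one fillet with the guts left in to see whether the pinning is responsible. For the existing preps, score only intact regions, matched across genotypes.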